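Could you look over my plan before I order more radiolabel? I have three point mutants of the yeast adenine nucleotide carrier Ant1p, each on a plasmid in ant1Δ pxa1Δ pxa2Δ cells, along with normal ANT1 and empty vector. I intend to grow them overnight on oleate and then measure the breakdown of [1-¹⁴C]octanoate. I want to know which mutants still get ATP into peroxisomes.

Oleate induction is the standard preparation, and its weakness is that it loads cells with oleoyl-CoA. That compound is a good substrate for ABCD2 and ABCD3 and seems to compete with ATP, so those proteins need testing after growth on ethanol. Your constructs, however, all encode Ant1p, which does not carry acyl-CoA. Keep your oleate medium.

Preculture the five strains in selective 0.5% glucose for at least 24 hours, then induce overnight at 28°C. Wash them and resuspend at an OD600 of 1 in 9 g/L NaCl. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM labelled octanoate, and incubate in sealed vials for an hour at 28°C. Stop with perchloric acid and collect CO₂ in NaOH overnight.

Add the labelled CO₂ to the acid-soluble products and divide by time and cell number. Compare each mutant with the vector and normal ANT1 rates. Before attributing a low rate to defective transport, confirm that the protein is made and reaches peroxisomes.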